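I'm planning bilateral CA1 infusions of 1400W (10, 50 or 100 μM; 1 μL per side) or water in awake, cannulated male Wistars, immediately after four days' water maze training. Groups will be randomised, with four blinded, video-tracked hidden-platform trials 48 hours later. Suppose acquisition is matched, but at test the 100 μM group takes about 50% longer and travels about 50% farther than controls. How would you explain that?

Let's start with speed, since a rat that swims poorly could arrive late while remembering perfectly well. Slower swimming would have to cut speed by a third to explain this latency, and would leave distance unchanged. We have both time and distance up 1.5-fold, so speed is essentially the same and the routes are longer. Dosing after training and testing 48 hours later also makes an acute motor effect unlikely.

Next we ask whether the vehicle cancels. Water is hypotonic and could disturb CA1, but both groups get the same volume. The drug salt adds less than 1 mOsm/L, and its slight acidity is easily buffered by tissue, so the insult should be matched.

Then we consider the target. Although 1400W prefers inducible nitric oxide synthase, 100 μM could also inhibit the neuronal enzyme near the cannula before it is diluted. That limits which isoform we can name, but leaves the behavioural result intact.

We would read this as impaired spatial memory retention, most likely because inhibiting nitric oxide synthesis in CA1 disrupted post-training consolidation. Since the platform is present and allows relearning, we would look to the first test trial for the cleanest measure of what was retained.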